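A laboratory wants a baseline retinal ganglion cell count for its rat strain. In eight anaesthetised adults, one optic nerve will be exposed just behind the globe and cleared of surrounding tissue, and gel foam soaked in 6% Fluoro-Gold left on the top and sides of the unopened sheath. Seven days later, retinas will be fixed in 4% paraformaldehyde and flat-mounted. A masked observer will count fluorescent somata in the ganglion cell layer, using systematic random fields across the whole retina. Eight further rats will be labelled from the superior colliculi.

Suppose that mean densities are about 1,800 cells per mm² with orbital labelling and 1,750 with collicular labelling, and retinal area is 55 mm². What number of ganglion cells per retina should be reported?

The count represents ganglion cells only if the tracer reaches somata through their axons. Fluoro-Gold placed just behind the globe might instead diffuse through the sclera and label cells directly. This would matter because displaced amacrine cells make up roughly half of the neurons in the rat ganglion cell layer, so indiscriminate labelling could nearly double the count.

The collicular group tests this, since its tracer is applied far from the eye and reaches the retina by axonal transport. Orbital labelling gives only 50 more cells per mm², or about 3%. That is within ordinary animal and sampling variation, and it also fits the small fraction of ganglion cells that do not project to the colliculi. Direct labelling is therefore not appreciably inflating the count, and the agreement also indicates that the unopened sheath admitted enough tracer.

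Multiplying density by area gives 1,800 × 55 = 99,000 cells, compared with 1,750 × 55 = 96,250 from collicular labelling. The laboratory should report **about 99,000 ganglion cells per retina**, or roughly 100,000.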